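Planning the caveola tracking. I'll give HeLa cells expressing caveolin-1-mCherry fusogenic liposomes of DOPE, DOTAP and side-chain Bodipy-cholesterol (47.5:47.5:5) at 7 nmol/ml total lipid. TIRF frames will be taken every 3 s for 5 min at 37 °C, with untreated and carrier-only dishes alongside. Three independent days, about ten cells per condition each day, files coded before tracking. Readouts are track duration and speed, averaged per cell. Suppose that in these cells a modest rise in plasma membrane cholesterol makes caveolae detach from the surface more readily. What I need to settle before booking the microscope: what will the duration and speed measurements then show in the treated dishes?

TIRF reports mCherry within roughly 100–200 nm of the glass, so a track measures how long a caveolin spot stays visible and linkable. A surface-attached caveola is usually nearly stationary and long-lived. After detachment it can move laterally or leave the illuminated layer.

One concern is that detached caveolae may linger just beneath the membrane and remain visible. To hide the effect, most would have to stay both shallow and immobile. Some will, but release from the neck generally increases mobility, so this should soften the difference without erasing it. Fast spots may also be lost between frames 3 s apart, which exaggerates shortening and underestimates speed. Duration is therefore an index of surface stability and not an exact attachment time.

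A second concern is signal from the added lipid. Bodipy-bearing liposomes or endosomes could supply brief, mobile spots even if caveolae were unchanged. However, this green dye is poorly excited at 561 nm, and its red-shifted emission requires high local concentrations that dilution into the membrane works against. Interference is unlikely with suitable filters, and one treated dish of cells lacking mCherry would check it.

Third, DOPE and DOTAP make up 95% of the added lipid and could alter membrane mechanics or adhesion. The carrier-only dishes address this directly: if the cholesterol analogue did nothing, treated and carrier-only cells would look alike. Bleaching should also be similar under identical illumination.

Under the stated supposition, the treated dishes should show shorter mean track duration and higher mean speed than both untreated and carrier-only dishes. The shift should appear as fewer stationary spots lasting most of the movie and more brief, mobile ones, with some stable caveolae remaining. Its size cannot be predicted from the dose, but the planned imaging is suitable for detecting it.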